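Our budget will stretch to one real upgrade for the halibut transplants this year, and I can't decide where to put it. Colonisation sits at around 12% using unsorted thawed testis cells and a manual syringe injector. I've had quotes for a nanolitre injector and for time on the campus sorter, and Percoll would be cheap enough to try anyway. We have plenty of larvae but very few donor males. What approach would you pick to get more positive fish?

I'd buy the nanolitre injector and try Percoll alongside it. Donor cells are your limit, and small, repeatable doses spread each testis across more larvae. Even at an unchanged 12%, that means more positive fish. Sorting can raise the percentage, but it loses many cells, especially from fragile thawed samples.

1. Try the injector on loan if possible. Start around 20 to 50 nL and 5,000 to 10,000 cells per larva, with a bevelled tip of about 40 µm. Filter the suspension, add DNase and keep it cold to limit clogging.
2. Test Percoll on part of one thaw, with steps of roughly 10, 25 and 40%. Keep every fraction until you've found the large, round spermatogonia and counted recovery.
3. Compare enriched and unsorted cells from the same male, with about 100 scored fish each. Judge by positive fish per vial, and drop Percoll if its losses cancel the gain.
4. Use your spare larvae to test two or three host stages and a halved dose, since timing can matter more than equipment. Include the onset of metamorphosis, which suits Senegalese sole better than earlier or later stages, though halibut may differ.

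The sorter becomes the better choice if your manual injections already waste little and spermatogonia remain scarce after Percoll. In that case, pay for one trial session gating large live cells by light scatter. Whichever you choose, immature males will give the richest starting material.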